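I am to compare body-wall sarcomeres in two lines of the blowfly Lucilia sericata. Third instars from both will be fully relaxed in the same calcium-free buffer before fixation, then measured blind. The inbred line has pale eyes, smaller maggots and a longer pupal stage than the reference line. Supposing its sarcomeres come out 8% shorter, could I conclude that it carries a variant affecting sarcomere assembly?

Most people would worry about contraction in the fixative, but both lines will be fully relaxed first.

What bothers me more is comparing a part between wholes of different sizes. If a measure climbs with some background trait, the group with less of that trait looks deficient. Bacteria ranked by surfactant halos suffer this way: an active strain can make a narrow halo, probably because its surfactant dissolves poorly and stays put.

My background trait is maggot size. Drosophila sarcomeres can lengthen during third-instar growth, so the whole 8% might reflect smaller animals, and I could go hunting for an assembly variant that isn't there. I can't assume this in blowflies, particularly as Drosophila labs don't all agree.

The raw difference won't support the claim, then. I'll choose one identifiable ventral muscle, pin it uniformly, and plot sarcomere length against fibre length within each line. Next I'll fix a window where the lines overlap, my own version of Drosophila's 400–500 µm. I'll also note shape and crawling, because Tubby shortens sarcomeres in fruit flies and inactivity can lengthen them. I'll pursue the variant only if the per-larva means still differ among fibres of matching length.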